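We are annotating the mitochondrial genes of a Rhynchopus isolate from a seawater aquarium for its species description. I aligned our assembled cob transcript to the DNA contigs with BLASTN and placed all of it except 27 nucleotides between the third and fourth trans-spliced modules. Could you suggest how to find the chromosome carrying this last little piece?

Check whether modules three and four already encode it. Diplonemid module ends often carry dense A-to-I and C-to-U editing, which stops BLASTN early. In transcript orientation, take 40 genomic bases after the third module's match and 40 before the fourth's. Continue both alignments without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. If either flank, or both together, explains the 27 bases with only those differences, lengthen the existing modules and record the edits. Search elsewhere, with the same tolerance, only for sequence that remains unexplained.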